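Dear student,

When a signal fades, must the activity behind it have faded too? In fly wings, excess TOR growth signalling lowers two customary indicators of the gene regulator Yorkie, although Yorkie's transcriptional activity shows no detectable fall. Possibly a separate, death-promoting response suppresses both indicators.

Likewise, the drug bafilomycin almost erases an enzyme-based stain for senescence from cells that otherwise still look senescent, probably by disturbing the lysosomes where that enzyme works. The mechanisms differ, but each intervention seems to reach the indicator by a side route.

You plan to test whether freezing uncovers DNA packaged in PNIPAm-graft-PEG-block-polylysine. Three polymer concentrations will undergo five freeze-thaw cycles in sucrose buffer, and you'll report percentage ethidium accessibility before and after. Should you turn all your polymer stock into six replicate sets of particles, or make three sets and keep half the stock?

Your indicator is ethidium, and the polymer has a side route of its own: even without DNA, it can remove about a quarter of the fluorescence. That estimate is tentative, but particles reading no higher than dye alone could be passed as fully protected while leaving considerable DNA accessible.

Make three sets. The biological cases need different readouts, whereas you can measure the interference and approximately subtract it. Use the remaining stock for DNA-free blanks at each concentration, frozen, thawed and stained beside the samples. At both stages, report 100 × (sample − its blank)/(free DNA − dye alone).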